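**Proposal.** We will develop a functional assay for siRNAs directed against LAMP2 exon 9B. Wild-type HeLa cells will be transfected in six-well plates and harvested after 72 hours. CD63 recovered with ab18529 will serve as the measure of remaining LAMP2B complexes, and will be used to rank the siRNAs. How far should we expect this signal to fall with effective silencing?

**Review.** The treatment removes one member of a protein family, while the assay trusts an antibody to ignore the rest. Any untreated relative that is also captured leaves a signal that the treatment cannot remove. LAMP2A is spared by these siRNAs and associates with CD63 and Alix. The signal may therefore fall little or not at all, and good siRNAs could be discarded.

The difficulty is that ab18529 can precipitate substantial LAMP2A, probably through its related tail, so the CD63 may never have belonged to LAMP2B. As the evidence is qualitative and from one line, the applicants should blot their own eluates for LAMP2A with ab18528. They should then repeat the pulldown in exon 9A knockouts that retain LAMP2B and CD63. The assay should be adopted only if CD63 recovery persists there and is lost without LAMP2B.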